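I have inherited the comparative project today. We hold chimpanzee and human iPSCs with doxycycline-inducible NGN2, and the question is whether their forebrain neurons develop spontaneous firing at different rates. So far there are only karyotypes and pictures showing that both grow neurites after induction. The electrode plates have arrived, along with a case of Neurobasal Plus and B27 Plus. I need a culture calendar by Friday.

I am tempted to plate straight into Plus, but that steers newly induced neurons posteriorly, even patterned ones, and they still fire. I could mistake a regional difference for a species difference.

I will finish six days of BMP, MEK and WNT inhibition, then give two days of doxycycline. After replating, both species get seven days in standard Neurobasal with B27 without vitamin A before any Plus.

The evidence is human only, so I will compare FOXG1, TBR1 and HOXA1 in sister wells given Plus immediately, late or never.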